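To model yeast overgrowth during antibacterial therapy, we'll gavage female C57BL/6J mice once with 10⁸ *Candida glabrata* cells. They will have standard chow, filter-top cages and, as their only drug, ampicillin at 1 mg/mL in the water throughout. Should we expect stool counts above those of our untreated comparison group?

**Best answer:** You needn't fear killing the yeast, because ampicillin targets bacterial wall synthesis, which fungi lack.

A subtler issue with drug-assisted colonization is that thinning the residents flatters the newcomer. That misleads when the result is meant to describe an undisturbed gut, where a weak yeast strain might fare much worse. But your subject is the treated gut. Loss of competitors is the very thing you are modeling, and antibiotics do raise this yeast's burden.

So yes, expect higher counts. Read the baseline from your own untreated group, since it varies inexplicably among labs: about 10³ CFU/g of cecum for three weeks at one facility, but clearance in as little as 2–6 days at others. Either outcome serves your comparison. Keep the ampicillin, plate undiluted and serially diluted stool as usual, and report log CFU/g with the fraction of mice positive.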